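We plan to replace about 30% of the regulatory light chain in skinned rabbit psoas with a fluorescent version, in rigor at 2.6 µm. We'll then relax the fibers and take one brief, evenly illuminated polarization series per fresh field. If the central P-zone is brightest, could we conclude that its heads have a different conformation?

**Best answer:** Bleaching is the usual suspect, but brief, even exposure of fresh fields makes it unlikely. More relevant is that you're comparing open and congested regions using something added from outside, and congestion can starve targets of reagent. Dead Halobacterium cells can similarly evade a dye meant to identify them, probably in part because their protein covering restricts entry.

Here the covering would be filament overlap, which spares much of the P-zone. You could be interpreting extra probe as different structure.

So no. Rigor exchange can load the P-zone preferentially, probably because easy entry outweighs strain-induced loosening in attached heads. This isn't found everywhere, so check by fitting uniform and zone-by-zone label densities, each convolved with your measured blur. Claim a conformational difference only if the intensity-normalized orientation parameter, P2, differs between zones under both fits.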